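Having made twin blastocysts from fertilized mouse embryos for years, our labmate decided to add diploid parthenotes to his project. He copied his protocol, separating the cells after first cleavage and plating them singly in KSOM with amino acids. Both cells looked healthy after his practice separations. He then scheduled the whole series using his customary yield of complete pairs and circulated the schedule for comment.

His schedule rests on the wrong embryos. Parthenote halves can largely fail in KSOM(aa) that sustains fertilized halves and whole parthenotes, so neither predicts his yield, and looking healthy after separation proves little. He should begin with a commercial single-step human IVF medium such as SAGE 1-Step. Before scheduling, he should test at least two media on about 25 split parthenotes each, sharing activation batches, and plan from a lower confidence bound on the fraction producing two blastocysts. The evidence comes from one laboratory, which makes his own measurement essential.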